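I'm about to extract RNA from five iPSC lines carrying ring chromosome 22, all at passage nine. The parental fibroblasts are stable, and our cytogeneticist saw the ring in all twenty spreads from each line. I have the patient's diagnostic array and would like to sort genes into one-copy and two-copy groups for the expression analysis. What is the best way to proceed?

Save half of each pellet for DNA, and run a SNP copy-number array on all five lines. Rings can lose or rearrange large segments in iPSCs despite stable fibroblasts, and banding reveals little about their contents. Even together, your spreads and diagnostic array cannot establish present dosage.

Convert each segment's log2 ratio L to copies with C = 2 × 2^L, calibrating against known regions. Group genes only where C fits one or two within noise, and set mixtures and gains aside. Reuse the patient's breakpoints wherever this DNA confirms them, and measure again for any later harvest.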